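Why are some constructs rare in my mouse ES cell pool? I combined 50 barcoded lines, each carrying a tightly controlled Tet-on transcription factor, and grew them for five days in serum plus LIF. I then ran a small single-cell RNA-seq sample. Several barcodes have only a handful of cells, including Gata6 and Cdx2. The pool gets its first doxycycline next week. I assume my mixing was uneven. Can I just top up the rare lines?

Yes, topping up is reasonable. Scarcity would mean something different after several days of induction. Potent factors switch expression programs within about a day, and their cells subsequently fall behind through reduced division and increased death. In that setting, a rare barcode can belong to one of the strongest hits.

Your pool has never received doxycycline, however, and the constructs are tightly controlled. The factors have not been switched on, so they have had no chance to impose that penalty. Ordinary differences in counting, plating, or clone growth are the sensible explanation, and the low numbers say nothing about potency.

Estimate each line's fraction from its barcode counts. Because a handful of cells gives a noisy estimate, barcode sequencing from genomic DNA is a useful confirmation. With 50 lines, aim for about 2% each, allowing some extra room for controls. Add cells from the individual stocks, or remix all the lines from freshly counted cultures. Check the balance shortly before induction, and then carry on with your screen.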